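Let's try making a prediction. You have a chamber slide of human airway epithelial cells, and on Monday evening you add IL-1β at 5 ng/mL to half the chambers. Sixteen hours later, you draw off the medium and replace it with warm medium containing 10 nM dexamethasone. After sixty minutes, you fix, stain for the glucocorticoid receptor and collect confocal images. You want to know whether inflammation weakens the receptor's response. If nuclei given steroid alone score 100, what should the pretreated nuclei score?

Write down what is in the chamber during those last sixty minutes, and predict from that schedule. Here you have steroid with no IL-1β, so your answer should be close to 100.

Some of you wanted to say 70. That is a sensible figure for cells that have IL-1β overnight and still have it when the steroid arrives. It is tempting to suppose that something which takes hours to build must take hours to fade, but this inhibition appears to need continuing signaling. Nor can you rely on the small overnight loss of receptor to preserve it. Could you skip Monday and add both together? You would again expect about 100, because the earlier exposure matters too.

To answer your biological question, then, pretreat and put 5 ng/mL IL-1β back in with the dexamethasone. Run that beside washout, simultaneous addition and steroid alone, changing every chamber's medium in the same way.

Hold these numbers loosely. The mechanism is unsettled, the evidence is limited, and a small lasting decrease remains possible. You can check persistence in your own cells by varying the delay between washout and steroid.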